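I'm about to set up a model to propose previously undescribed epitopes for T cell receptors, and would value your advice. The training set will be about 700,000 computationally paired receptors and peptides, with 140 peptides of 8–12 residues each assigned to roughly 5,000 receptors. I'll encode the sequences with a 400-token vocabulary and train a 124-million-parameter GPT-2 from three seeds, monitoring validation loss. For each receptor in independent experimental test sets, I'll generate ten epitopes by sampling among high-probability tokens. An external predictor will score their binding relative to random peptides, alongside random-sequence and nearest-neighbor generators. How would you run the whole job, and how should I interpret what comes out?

The first number I look at is 140. You have 700,000 rows, but on the output side there are only 140 distinct answers, roughly 1,400 residues altogether, each answer repeated about 5,000 times. Would a 124-million-parameter model just memorize them? Almost certainly, because the best way to lower its loss is to learn that list and use the receptor to choose an entry. After a token or two, the rest of a peptide is nearly determined. Sampling high-probability tokens reinforces this, so I expect mostly exact training peptides, plus occasional splices or near copies.

Would your checks reveal that? With a random split, validation contains the same peptides, so the loss will look good, and all three seeds can agree. The external predictor may also favour these peptides over random ones, since they are presumably real epitopes that it may have trained on. Beating random sequences would then say little about receptor specificity. Nearest neighbour is the more informative comparison, because it also retrieves known answers. And computational pairing means that you may partly be learning the pairing tool's preferences.

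So I would first split by peptide, holding out whole similarity clusters and removing overlapping receptors. I would train one seed as a pilot and report the exact-match fraction and edit distance to the training peptides. I would add a baseline that samples the 140 while ignoring the receptor, shuffle the receptor inputs, and score recovery of true test epitopes separately for seen and unseen peptides, accounting for HLA.

As designed, expect a classifier over 140 known epitopes, and interpret good scores as retrieval at best. To propose undescribed epitopes, broaden the training set to many more distinct peptides before paying for the full run, then test novel candidates with multimer binding or T cell activation.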